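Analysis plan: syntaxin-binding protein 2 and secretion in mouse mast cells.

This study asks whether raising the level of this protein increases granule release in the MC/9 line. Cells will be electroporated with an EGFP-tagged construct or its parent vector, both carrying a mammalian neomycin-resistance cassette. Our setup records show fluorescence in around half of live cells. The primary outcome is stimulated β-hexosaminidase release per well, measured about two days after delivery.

Each well pools enzyme from expressing and nonexpressing cells, so a direct comparison would capture only about half the effect. The primary analysis will therefore use briefly selected cultures. In RBL-2H3 cells, a single day of G418 can lift positivity from half to almost nine tenths. Support is limited to that line and one laboratory, so an MC/9 pilot will come first.

Both arms will spend 24 hours in drug-free medium, followed by 24 hours in 0.6 mg/ml G418. Flow cytometry will give the live EGFP-positive fraction without selection (p) and with it (q). We will estimate the gain in effect size as q/p and the yield as p/q, confirming yield by counting. Poor enrichment will prompt a dose titration over the same interval.

After dead cells are removed, equal viable numbers will be assayed. Release will be calculated as supernatant activity divided by the sum of supernatant and lysate activities. We will accept a negative finding only if selected controls respond normally, spontaneous release stays low, and a known enhancer increases secretion.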